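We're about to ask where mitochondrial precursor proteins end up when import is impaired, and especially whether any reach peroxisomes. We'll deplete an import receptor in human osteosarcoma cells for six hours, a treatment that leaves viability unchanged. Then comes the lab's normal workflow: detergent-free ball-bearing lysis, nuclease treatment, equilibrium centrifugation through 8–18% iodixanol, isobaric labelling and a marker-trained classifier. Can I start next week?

Most people would first ask about debris from dying cells, but unchanged viability answers that.

I'd look instead at how you will detect a transfer. A separation reports one only to the extent that the old and new locations differ in whatever it measures. Where they are similar, material can change address while staying in the same tubes.

Here the measured property is buoyant density, and on that gradient the peroxisomes of osteosarcoma cells can lie very near the mitochondria. A rerouted precursor would keep almost its original profile. You would underestimate mistargeting, and might conclude that peroxisomes receive nothing.

Differential centrifugation in many small steps can pull these profiles clearly apart after gentle lysis. The likely explanation, though it hasn't been directly tested, is that mitochondria are often larger and pelleting rate goes with diameter squared. The picture across laboratories is mixed, and denser iodixanol gradients work well on pre-pelleted mouse liver, so spend next week checking your own system.

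Spin out unbroken cells at 200 × g, take nine pellets finishing around 120,000 × g, and retain the last supernatant. Blot those and your gradient fractions for both organelles. Do this for depleted cells as well as controls, since the treatment could change mitochondrial size. Add endoplasmic reticulum and endosomal markers, because either can resemble peroxisomes in a pelleting series, and adopt the spins if the peroxisomal profile stands apart in both conditions.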